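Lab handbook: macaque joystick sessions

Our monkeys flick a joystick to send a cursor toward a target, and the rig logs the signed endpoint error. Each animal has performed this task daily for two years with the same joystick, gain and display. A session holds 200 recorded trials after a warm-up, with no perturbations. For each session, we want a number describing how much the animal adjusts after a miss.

Two years at one gain means that these animals already know the mapping.

1. Keep all 200 trials. Early trials need excluding when a subject is learning a new mapping, because their large, same-signed errors dominate the slope. That phase is long past here, and cutting trials would waste precision.
2. Fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error, to relate each adjustment to the preceding miss.
3. Report −b1 and its confidence interval as an index, since independent noise alone gives about one.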